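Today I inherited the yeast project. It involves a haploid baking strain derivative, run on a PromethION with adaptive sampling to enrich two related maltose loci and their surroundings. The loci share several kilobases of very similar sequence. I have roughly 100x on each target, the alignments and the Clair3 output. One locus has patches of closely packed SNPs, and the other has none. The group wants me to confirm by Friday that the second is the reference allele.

These pileups come from an aligner assigning each captured fragment to whichever locus it most resembles. Enrichment doesn't label its origin. With long, similar copies and packed variants, fragments could swap places, leaving depth level and real alleles too diluted for haploid calling. I nearly said yes already, but I can't.

I'll self-align the reference to find where the shared sequence ends, then count differences per 100 bp, uncalled ones included. Next I need allele fractions along both loci, compared with single-copy sequence nearby. Split columns containing the other locus's base would worry me.

I'll also run Medaka with our basecaller's model. Its advantage rests on scant bacterial evidence, so I must verify anything it adds. Most other callers could simply repeat Clair3's omission.

What matters most is how many reads reach well into unique flanks. I'll count those, build a consensus per locus and compare each with the reference. If columns stay split, I'll suspect another copy or a mixed culture. If anchored reads are too few and assembly can't span the locus, Friday's answer is "unresolved".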